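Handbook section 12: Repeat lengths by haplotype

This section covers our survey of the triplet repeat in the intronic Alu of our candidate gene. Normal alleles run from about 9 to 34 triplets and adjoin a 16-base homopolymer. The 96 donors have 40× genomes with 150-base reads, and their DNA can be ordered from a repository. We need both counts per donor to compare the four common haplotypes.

A 34-triplet allele plus its homopolymer occupies 118 bases, leaving little of a read to anchor in an Alu. Expect only one or two spanning reads, and standard calls that may be wrong for most donors with longer alleles.

1. Assign SNP haplotypes from the genomes, which suit that task.
2. Order DNA for every donor compared, because retesting only doubtful calls overlooks false homozygotes.
3. Amplify by long-range PCR with primers in unique sequence, to avoid other Alu copies. Record gel sizes for later comparison.
4. Collect about 3,000 nanopore reads across the repeat per donor to support both consensus sequences. This is a working target, with no established minimum.
5. Fix the basecalling model and TRGT boundaries for the whole project, since changing either can shift counts.
6. Examine reads when calls contradict the gel or haplotype. Two short alleles in someone with a long-allele haplotype suggest dropout, though rare recombinants occur.
7. Confirm a subset by capillary fragment analysis before reporting exact counts, because depth cannot correct systematic error.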